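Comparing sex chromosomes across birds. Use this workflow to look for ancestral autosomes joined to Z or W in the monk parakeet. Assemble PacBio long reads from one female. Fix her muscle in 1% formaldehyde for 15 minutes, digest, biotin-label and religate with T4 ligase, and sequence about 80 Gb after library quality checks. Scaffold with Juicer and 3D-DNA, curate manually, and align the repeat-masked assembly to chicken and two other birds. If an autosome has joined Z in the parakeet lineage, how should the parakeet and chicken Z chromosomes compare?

I begin with the fact that the gene content of Z is strongly conserved across birds, even though inversions often shuffle its order. An added autosome should therefore stand out as sequence on the parakeet Z whose counterpart lies elsewhere in chicken.

My first concern is that a female carries both Z and W. If the added region is on both and the copies are still very similar, the assembler could collapse them and blur which chromosome carries the join. That would mainly affect a very recent fusion or a region that still recombines, since long reads separate diverged copies well. Even a collapsed region should retain Hi-C contacts with Z. Read depth helps me tell these cases apart, because differentiated Z sequence should have about half the autosomal depth, while collapsed or pseudoautosomal sequence should be near full depth.

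Could scaffolding invent the join? Microchromosomes contact each other frequently, and 3D-DNA can misjoin them. However, 80 Gb is roughly 65-fold raw coverage of a typical bird genome, and a false join would have to mimic the strong, smooth decay of contacts along a continuous chromosome. I would expect manual curation to expose it.

I also need the direction of the change, since a fission in the chicken lineage could give the same pairwise alignment. That is unlikely for such a conserved chromosome, and the two other birds resolve it, provided they lie outside the lineage that shares the fusion.

So I expect the parakeet Z to align to chicken Z over its ancestral portion, perhaps with inversions, and to carry an additional block aligning to a chicken autosome that is also autosomal in the outgroups. The block will probably lie towards one end, with continuous Hi-C contacts across the junction. The parakeet Z should be correspondingly longer, although repeats also affect length, so the extra autosomal homology is the decisive evidence.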